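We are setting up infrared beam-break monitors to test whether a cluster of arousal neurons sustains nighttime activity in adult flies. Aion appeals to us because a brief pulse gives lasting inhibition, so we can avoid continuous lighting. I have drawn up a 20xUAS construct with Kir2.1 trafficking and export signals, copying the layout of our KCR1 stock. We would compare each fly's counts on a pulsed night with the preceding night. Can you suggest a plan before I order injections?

Order the Aion construct in a 5xUAS backbone such as pUAST-attB. The attP2 site is a workable choice. While KCR1 should start from its validated 20xUAS lines, Aion with the same signals can disrupt behavior at that level without activation. Your reference night could then be abnormally quiet, making the neurons look less important even if the pulse has a significant effect.

Devote the first monitor run to unpulsed, retinal-fed flies of three genotypes: driver plus opsin, driver alone, and effector alone. The case for 5xUAS rests on one class of larval neurons, so this run matters for your adults.

If counts differ, look for indicator lamps and leaking door seals. Daytime lighting can also leave Aion open at dusk. Apply 595 nm light and record again in darkness. If activity is still abnormal, reduce expression further.

Next, try about 5 seconds of 460 nm light at 8 mW/cm², check how long inhibition lasts, and confirm recovery after closing. Use Kir2.1 under your driver as a benchmark. Add UAS copies only if silencing stays weak with sufficient retinal and light, keeping the landing site and repeating the baseline run.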